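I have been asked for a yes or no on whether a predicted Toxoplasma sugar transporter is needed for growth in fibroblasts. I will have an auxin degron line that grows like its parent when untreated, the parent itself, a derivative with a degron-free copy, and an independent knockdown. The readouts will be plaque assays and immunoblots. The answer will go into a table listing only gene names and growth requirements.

A degron on a membrane protein makes me consider whether I need a small-epitope line too. I would if I were naming an organelle, since one putative transporter in this organism appears in the wrong place with a degron even though the parasites grow well.

But this table records only growth requirements. Wherever most of the fusion sits, the untreated line grows normally, and my question is whether removing the protein stops that growth. No image of its location would alter the entry.

So I'll run the ordinary experiment. I'll plate the parent and the degron line with and without auxin, compare plaque number and area, and confirm degradation by immunoblot. The treated parent will tell me whether auxin itself impairs growth. The degron-free copy should rescue any defect, and the independent knockdown should reproduce it.

If depletion stops growth and those controls hold, I'll enter the gene as required under these conditions. I am going ahead with the listed strains and will build no localization line.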